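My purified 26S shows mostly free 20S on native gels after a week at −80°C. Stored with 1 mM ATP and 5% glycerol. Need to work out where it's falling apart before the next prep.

My best bet is the freeze and thaw, since 5% glycerol is thin protection for 26S. Next time I'll use 15% in 25 mM HEPES pH 7.5, 5 mM MgCl2, 2 mM fresh ATP and 1 mM DTT. I'll keep the protein near 1 mg/mL or above, snap-freeze single-use aliquots, and thaw them quickly before moving them to ice.

It could also have come apart before freezing, through ATP depletion, missing magnesium or high salt. That would mean keeping Mg-ATP in every purification buffer and salt below about 100 mM wherever possible. The gel is the other suspect, so I'll run it cold, with 0.5 mM ATP and 2 to 5 mM MgCl2 in both gel and running buffer.

Before the prep, I can run an old aliquot beside fresh lysate made with ATP. If the lysate also lacks 26S, I fix the gel first. I should image the LLVY-AMC overlay before adding 0.02% SDS, which boosts the 20S signal, and blot for an alpha subunit to get the real proportions.

During the prep, I'll compare the fresh eluate, the final concentrate, and aliquots frozen for an hour in 5% and 15% glycerol, then recheck at a week. The first sample to lose 26S identifies the step. If freezing still breaks it, I'll keep it on ice and use it within a few days.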